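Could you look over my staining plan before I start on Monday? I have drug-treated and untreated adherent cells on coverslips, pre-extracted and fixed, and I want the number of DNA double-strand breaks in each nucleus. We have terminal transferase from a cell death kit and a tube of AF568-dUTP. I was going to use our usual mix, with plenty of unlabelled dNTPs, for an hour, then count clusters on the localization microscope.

Change the nucleotide balance and the time first. Terminal transferase (TdT) seems to add natural nucleotides much faster than bulky fluorescent ones, so your mix can give some ends a tail with no dye at all. A dying cell has enough ends to glow anyway, but your count would miss breaks.

Give each coverslip about 100 µL of TdT buffer containing 50 µM AF568-dUTP, only 10 µM total natural dNTPs and about 4 µL of kit enzyme. Leave it for 12 hours at 37 °C in a dark, well-humidified chamber. Wash three times in PBS and block for 30 minutes before further staining.

This recipe rests on one laboratory's qualitative optimization, and the fraction of breaks it detects is unknown. Vary time and dNTP concentration on identically damaged coverslips, and settle where background-subtracted counts level off while a no-enzyme control stays low.

Other free 3′ ends can label too. Confirm that a known break inducer raises overlap with Ku or MRE11, corrected for chance, whereas fork stalling with little breakage does not.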